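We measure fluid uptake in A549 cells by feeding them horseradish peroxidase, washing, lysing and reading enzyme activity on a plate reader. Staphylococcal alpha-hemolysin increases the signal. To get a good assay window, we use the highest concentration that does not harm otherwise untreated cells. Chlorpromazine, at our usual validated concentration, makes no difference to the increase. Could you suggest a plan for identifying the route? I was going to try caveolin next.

Before moving to caveolin, find out whether the wells containing both agents were intact. An inhibitor can sensitize cells to a pore former, and you have left little margin. Injury might alter peroxidase entry or retention, which a lysate reading cannot distinguish from endocytosis. Evidence for this interaction is limited to a different toxin and cell type, so test it directly.

1. Plate a twofold toxin series running well below your present concentration. Include vehicle, chlorpromazine, toxin and both together at every level.
2. In sister wells, image propidium iodide during the peroxidase pulse and calculate the percentage of cells stained.
3. Keep concentrations that stimulate uptake with less than roughly 5% staining and no increase from the drug. If none qualifies, switch inhibitors.
4. Compare the ratio of toxin to vehicle with the ratio of combination to drug alone.

If inhibition fades only as staining climbs, those upper concentrations cannot identify the route. If it is absent in undamaged cells too, sensitization is not the explanation. Claim clathrin independence only after several unrelated, validated perturbations also fail across doses in intact cells.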